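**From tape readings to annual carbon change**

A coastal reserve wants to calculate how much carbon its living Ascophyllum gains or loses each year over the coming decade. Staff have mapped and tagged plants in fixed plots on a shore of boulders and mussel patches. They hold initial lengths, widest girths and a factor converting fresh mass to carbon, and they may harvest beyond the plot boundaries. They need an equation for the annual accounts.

A tape around the canopy encloses both seaweed and trapped mussels. If mass scales with girth squared, fractional inflation f multiplies estimated carbon by (1 + f)². Thus 10% inflation creates a 21% apparent gain, which reverses when the mussels disappear. Removing them breaks byssus-bound shoots, causing real losses. Neither effect is well quantified, so check on fouled outside plants.

Therefore, accept more scatter and measure length L and circumference c, 2–3 cm above the holdfast. Fit ln(B) = a + b ln(Lc) to cleaned harvest masses B. Carbon change equals the conversion factor times the change in summed, bias-corrected mass.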